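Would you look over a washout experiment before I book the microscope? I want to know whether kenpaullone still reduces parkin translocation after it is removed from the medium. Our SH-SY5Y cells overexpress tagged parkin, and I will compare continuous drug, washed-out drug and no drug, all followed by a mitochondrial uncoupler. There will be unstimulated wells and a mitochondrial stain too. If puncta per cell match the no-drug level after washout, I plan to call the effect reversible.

Matching counts would not justify that conclusion. In your line, mean count can look uninhibited while intensity and area show that kenpaullone is partly blocking recruitment. The cells can draw parkin into one or two large clusters, which probably persist in a smaller, fainter form under inhibition. A good uncoupler response offers no protection, because counts detect that too.

Keep your plate layout and change the analysis. Set the object size range wide enough to include the biggest clusters. Within each cell, total the punctum areas, then divide the mean fluorescence in the puncta by the mean in the cytoplasm left over. Cells with no puncta contribute zero area but have no ratio, so give their percentage for each condition. Keep the counts as a secondary output, and compare the mitochondrial stain between groups, since altered clustering might itself move area and intensity.

First confirm that continuous kenpaullone lowers both measures relative to the uncoupler alone. Then call the effect reversible only if washout brings both back to the no-drug level.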